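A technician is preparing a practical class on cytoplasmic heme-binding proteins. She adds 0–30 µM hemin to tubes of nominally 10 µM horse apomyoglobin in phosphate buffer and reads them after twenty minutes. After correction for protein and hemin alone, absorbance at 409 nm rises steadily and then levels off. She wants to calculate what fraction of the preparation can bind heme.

Endpoint readings measure capacity only once binding is complete. TANGO2-family proteins can lag for hours, requiring time courses with and without reductant. Apomyoglobin captures ferric hemin promptly, so these readings serve as they are.

By Beer's law, ΔA = Δε × l × C, where Δε is the absorptivity change, l is path length, and C is complex concentration. Tight binding makes C equal total hemin, H, until the available sites, P, run out. Therefore, ΔA = Δε × l × min(H, P). Fit the rising and flat segments, read P at their intersection, and divide by 10 µM.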